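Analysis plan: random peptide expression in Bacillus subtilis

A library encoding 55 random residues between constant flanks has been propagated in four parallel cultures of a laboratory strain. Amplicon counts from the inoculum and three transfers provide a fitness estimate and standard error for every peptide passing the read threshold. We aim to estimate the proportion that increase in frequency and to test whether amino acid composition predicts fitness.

The independent unit will be the sequence family. Construction artifacts and mutations can yield near copies that neither read thresholds nor replication remove. Counting these separately would overstate precision and could give one ancestor a fifth of the observations. Since typical redundancy is not well established, we will measure it.

Before testing, we will plot pairwise Hamming distances across inserts and flanks, substituting edit distances when lengths differ. Families will be single-linkage clusters at a cutoff within a plateau of stable membership. Absent a plateau, we will inspect alignments and present results across cutoffs. We will report sequence totals, family totals, and the sizes and hit counts of the largest families.

Each family's representative will be its member with the greatest w = 1/SE². The proportion and its interval will use significantly increasing representatives over total families.

Composition models will include a family random effect and be checked against representatives alone. R² will come from family means, Σwx/Σw, weighted by Σw.

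Conclusions will concern detectable families only, and increases will be interpreted relative to mean population fitness.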